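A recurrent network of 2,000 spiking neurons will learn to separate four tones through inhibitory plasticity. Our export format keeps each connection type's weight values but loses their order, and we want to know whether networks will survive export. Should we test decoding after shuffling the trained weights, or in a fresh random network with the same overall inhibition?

Model answer: Shuffling is one intervention with several possible effects, and such interventions mislead when the whole loss is blamed on one. Mutating a bacterial small RNA, for instance, can break two contacts with its target when only one was intended. Here, shuffling erases learned structure and probably destabilises firing too, so a collapse wouldn't show that the improvement required that structure.

However, this question assigns no blame. Export itself reorders the weights, so any instability belongs in the answer, and a fresh network could miss it. Shuffle within connection types as export would, retrain the readout if users will do so, and compare held-out accuracy with the intact network's across several permutations.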